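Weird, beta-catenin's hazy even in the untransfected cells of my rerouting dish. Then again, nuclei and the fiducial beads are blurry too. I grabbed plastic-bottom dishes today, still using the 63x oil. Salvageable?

Probably, yes. Blurry beads point to the optics, and the plastic is almost certainly responsible. Your 63x oil objective expects 0.17 mm glass, whereas ordinary dishes are about a millimetre thick, beyond its working distance. Don't focus further up, as you could damage the lens. If these are actually thin polymer imaging dishes, check that your oil is compatible, clean the objective and reapply it without bubbles.

If the cells are live and you need them today, switch to a long working distance 20x or 40x dry objective, with any correction collar set to the dish thickness. That should show gross rerouting, though little junctional detail. A water dipping objective on an upright microscope is better if you have one.

For high resolution, fix at your endpoint in 4% paraformaldehyde for 10 to 15 minutes, stain as needed and mount a #1.5 coverslip directly on the cells. Cut away the dish wall if necessary and image through the glass with the 63x. Use aqueous mountant and avoid acetone, which attacks polystyrene. Sharp beads will confirm the diagnosis.

Don't quantify the hazy images, since blur can mimic loss of junctional beta-catenin. For live imaging at 63x, replate on #1.5 glass-bottom dishes, and hold off adding ligand to any dishes you haven't treated yet.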